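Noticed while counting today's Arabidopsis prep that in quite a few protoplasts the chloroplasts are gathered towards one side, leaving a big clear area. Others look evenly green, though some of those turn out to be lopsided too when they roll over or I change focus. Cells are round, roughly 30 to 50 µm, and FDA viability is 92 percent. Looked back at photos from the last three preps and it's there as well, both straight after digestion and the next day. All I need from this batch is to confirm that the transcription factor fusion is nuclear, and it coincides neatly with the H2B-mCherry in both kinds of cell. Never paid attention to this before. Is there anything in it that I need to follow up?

No, there is nothing here you need to follow up. A mesophyll protoplast is mostly vacuole, with the chloroplasts in a thin layer of cytoplasm around it. Once the wall is gone, they often gather on one side, and the clear area is the vacuole showing through. A lopsided cell can look evenly green when viewed from its crowded side, which explains the change when one rolls over or you refocus.

Round cells of 30 to 50 µm with 92 percent viability make a healthy prep. Seeing the same thing in three earlier preps, both fresh and the next day, also fits ordinary variation. Most importantly, the fusion coincides with H2B-mCherry in both kinds of cell, so chloroplast position has no bearing on your conclusion that it is nuclear.

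You can score both kinds together and carry on with the figure. The lopsided cells may even give the best pictures when the nucleus lies clear of the chloroplasts. Take a single section through the middle of the nucleus, show the fusion, H2B-mCherry, chlorophyll and brightfield with a merge and scale bar, and note how many co-transfected cells showed nuclear signal.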